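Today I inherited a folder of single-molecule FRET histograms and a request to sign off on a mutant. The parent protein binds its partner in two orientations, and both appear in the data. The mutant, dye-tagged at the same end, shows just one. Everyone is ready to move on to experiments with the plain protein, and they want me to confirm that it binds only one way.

I can't confirm that yet. Even an end-mounted dye can weaken one orientation selectively, leaving it visible in the parent but pushing it below detection in a mildly impaired mutant. In the plain mutant, it might still dominate.

I need the mutant itself, with and without dye, in a single assay independent of fluorescence. Pulling would do if the orientations have different mechanical signatures. I'll count each orientation in both samples, use the difference to judge the dye's influence, and base my decision on the dye-free fraction.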